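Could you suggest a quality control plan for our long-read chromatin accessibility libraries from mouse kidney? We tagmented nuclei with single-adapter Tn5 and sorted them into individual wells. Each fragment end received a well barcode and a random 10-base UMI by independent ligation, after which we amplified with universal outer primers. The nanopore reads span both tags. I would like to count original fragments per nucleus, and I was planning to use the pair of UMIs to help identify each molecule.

Your plan is appropriate. The thing to establish is how the UMIs reached the DNA. When barcoded primers tag single-adapter fragments during droplet PCR, a strand can apparently fold back and copy its own tag onto an untagged end, so most UMI pairs match. Your ends were ligated separately and already had their tags before amplification. You can therefore treat them as independent.

1. Extract both tags, put them in a common orientation, and confirm that the well barcodes agree.
2. Align the inserts and order each UMI pair by genomic position, so that reads from either strand are comparable.
3. Group reads by well, insertion coordinates and UMI pair, allowing for sequencing errors. Count each group once.
4. Correct each UMI using the same end of other reads in its group. The opposite end contains no information about it.

For uniformly random 10-base UMIs, exact agreement between ends should occur with probability 4^(−10), about one in a million. A substantial excess would justify checking whether your parser reads one tag twice.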